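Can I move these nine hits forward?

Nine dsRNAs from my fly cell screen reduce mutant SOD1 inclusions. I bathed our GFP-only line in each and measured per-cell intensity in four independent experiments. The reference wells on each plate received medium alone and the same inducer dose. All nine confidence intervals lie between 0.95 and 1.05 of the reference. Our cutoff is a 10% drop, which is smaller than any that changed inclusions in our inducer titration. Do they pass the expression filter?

Your reference wells received medium alone, so your ratios already compare each hit with normally induced, untreated cells. All nine pass.

Matching a reference can mislead when that reference is a supposedly inert dsRNA, such as LacZ. It may knock down a host gene through a short stretch of shared sequence and pull the reporter down, which hides the same loss in the hits. In that design, you would check it against untreated cells and an unrelated dsRNA. Your denominator contains no dsRNA that could silence anything, so these ratios need neither a correction nor an extra comparison plate.

Read the intervals as they stand. Their lower limits allow a loss of about 5% at most, which is inside your cutoff, and your titration indicates that such a small change would not explain the reduction in inclusions.

Report that reporter expression stayed within 5% of that in induced, untreated cells. Then go on to the usual confirmation with a non-overlapping dsRNA for each gene, to establish that the suppression comes from the intended target.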